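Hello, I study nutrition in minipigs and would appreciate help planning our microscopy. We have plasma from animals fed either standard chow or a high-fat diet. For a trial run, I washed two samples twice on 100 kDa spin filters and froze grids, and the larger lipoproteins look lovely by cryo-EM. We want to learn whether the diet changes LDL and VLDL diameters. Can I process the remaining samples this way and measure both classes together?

The spin filter is your only cleanup, and that matters for the LDL half of your question. Pig plasma is also rich in albumin, immunoglobulins and fibrinogen, and plenty will survive two washes. Superimposed through the ice, this protein can bury LDL even when VLDL looks excellent. Measuring whichever particles stand out would favor big ones and could distort the diet effect.

Split each sample. Use one portion to pilot LDL isolation by density ultracentrifugation, confirming that your density range suits pigs, and size the purified particles. Pass the other through a 35 nm size exclusion column for clear VLDL images. That column depletes LDL, so it cannot supply both measurements. Treat the diet groups identically, check detections by hand for each preparation, and compare diameters by animal.

Keep your trial grids if they show VLDL in thin vitreous ice. Graininess and scarce vesicles are normal, but any LDL assignment there is tentative.

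I am extrapolating from qualitative observations of pooled healthy plasma. To check your material, image the same quantity of isolated pig LDL in buffer and in washed plasma.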